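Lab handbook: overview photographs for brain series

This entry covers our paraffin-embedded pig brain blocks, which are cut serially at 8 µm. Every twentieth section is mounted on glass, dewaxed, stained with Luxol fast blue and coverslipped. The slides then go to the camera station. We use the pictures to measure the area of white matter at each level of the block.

Photograph the slides straight on over a uniform light box. Polarized lighting slightly off Brewster's angle is useful when imaging the wax block itself, where deeper tissue shows through. A mounted section has no tissue beneath it.

1. Keep the sensor parallel to the slide, which prevents foreshortening.
2. Hold exposure and white balance constant, so that levels remain comparable.
3. Divide each image by a blank field to correct uneven illumination.
4. Calibrate with a scale at slide height, so that areas are accurate.
5. Outline the blue-stained tracts, because the dye marks myelin.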